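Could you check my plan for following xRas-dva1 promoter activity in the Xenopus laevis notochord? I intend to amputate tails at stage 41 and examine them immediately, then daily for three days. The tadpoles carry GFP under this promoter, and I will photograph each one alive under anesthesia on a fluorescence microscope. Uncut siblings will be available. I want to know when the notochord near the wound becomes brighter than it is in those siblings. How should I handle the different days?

The usual approach is to image every day with identical settings, and its main flaw is that GFP takes time to mature and then lingers, so brightness trails promoter activity. That is acceptable for your question, provided you report the timing as that of the reporter.

Tail time courses need extra care when the readout is whole-mount in situ hybridization. There, conditions that stain a freshly cut notochord can miss scarce transcripts a day later, probably because the healed wound keeps reagents out. Your signal is made inside living cells, and no probe has to reach it. You therefore have no reason to recut healed tips or permeabilize anything.

Choose an exposure that leaves the brightest tails unsaturated, and hold illumination, magnification and gain constant. Include nontransgenic tadpoles to gauge autofluorescence. Measure the same notochord region in each animal, subtract background, and compare with the matching region in uncut siblings of the same age. Go ahead with the series as planned, and report the first day on which the amputated group is consistently brighter.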